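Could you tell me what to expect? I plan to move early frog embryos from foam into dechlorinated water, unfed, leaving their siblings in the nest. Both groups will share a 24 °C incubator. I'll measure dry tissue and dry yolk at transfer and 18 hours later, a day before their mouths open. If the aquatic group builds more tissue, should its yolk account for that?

You might fear that temperature will separate the groups, but the shared incubator takes care of that.

Your design does resemble those in which an unfed group finds its own supply, making its reserves look more productive than they are. Older larvae can fill their guts and pass feces within two days in seemingly clean water, while nest siblings stay packed with yolk, so their guts need checking before size is explained. But that takes a working mouth, and your experiment ends before there is one.

So yes, expect any extra tissue to come from yolk, though I can't predict which group will lead. Go ahead as planned. Use yolk lost over the 18 hours to compare rates, and dry tissue gained divided by dry yolk lost to compare efficiencies.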